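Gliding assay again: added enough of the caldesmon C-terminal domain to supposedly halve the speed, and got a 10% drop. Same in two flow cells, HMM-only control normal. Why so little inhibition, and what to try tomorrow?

Most likely, less caldesmon is on the filaments than you expect. Binding weakens considerably with salt, and if you only preincubated the actin, the fragment comes off during washes. Include it in the final ATP buffer and bring the ionic strength down to about 50 mM or to that of the study you're following.

The next suspect is different assay conditions. Tropomyosin greatly increases caldesmon's potency, so add it if your expected value came from actin with tropomyosin. Dense HMM also masks inhibition, so try halving your loading concentration. After that, suspect fragment that has degraded or stuck to surfaces, and use a fresh, spun aliquot with 0.5 mg/ml BSA in the buffer.

Tomorrow, run 0, 1, 3 and 10 times your present concentration in the final buffer, keeping salt matched, then repeat the zero and original dose at half the HMM density. Score the fraction of filaments moving as well as speed, because caldesmon can stop filaments that your tracking then discards.

If higher doses work, simply use your own curve. If even tenfold does little, cosediment the fragment with actin in motility buffer and run a gel. Keep the actin as dilute as you can quantify, since binding at high actin may not predict occupancy in a flow cell. Clipped or poorly binding protein calls for a new prep, while good binding points back to tropomyosin or motor density.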